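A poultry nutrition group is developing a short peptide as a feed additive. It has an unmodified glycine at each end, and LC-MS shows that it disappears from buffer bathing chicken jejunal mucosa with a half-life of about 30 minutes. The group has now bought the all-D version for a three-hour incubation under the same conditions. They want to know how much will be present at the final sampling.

The usual approach treats an all-D peptide as stable, but glycine has no D form, and mucosal peptidases can trim free terminal glycines despite neighboring D-residues. Instead, provisionally double the L form's half-life, giving 60 minutes. The fraction remaining is 2^(−t/half-life), so expect roughly one eighth after three hours. Monitor products shortened at either end and at both, because the dominant fragment may change. Evidence for the doubling is limited and laboratories disagree, so check it by sampling a pilot incubation several times over the first two hours.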